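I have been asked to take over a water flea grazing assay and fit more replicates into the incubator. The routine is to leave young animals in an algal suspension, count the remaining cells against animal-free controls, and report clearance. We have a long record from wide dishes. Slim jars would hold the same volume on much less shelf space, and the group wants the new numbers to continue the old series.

My first instinct is that equal volume, food and temperature should give equal clearance. But the slim jars raise r, water depth divided by internal diameter, and I should expect that to lower grazing itself. In taller columns the animals rest more and swim more slowly, probably meeting less food. I could mistake that for a decline in our stock.

Would the controls rescue me? They only account for what algae do without grazers. Both control densities and oxygen can match while clearance differs.

So I will measure r in the dishes and look first for a way to keep it, perhaps with an extra shelf. If we must switch, I will run both shapes together, with about six grazed vessels and six controls each, matching animal size, stocking density, food and mixing. I will check oxygen and calculate clearance as volume × ln(final control density/final grazed density)/(animals × time).

That gives me a measured difference. I cannot substitute a correction from swimming speed, whose link to clearance is only correlational.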